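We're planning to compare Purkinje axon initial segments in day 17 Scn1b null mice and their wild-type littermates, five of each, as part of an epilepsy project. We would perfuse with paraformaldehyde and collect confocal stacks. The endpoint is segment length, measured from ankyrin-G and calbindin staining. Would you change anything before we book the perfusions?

The standard approach is to trace ankyrin-G along each axon, and its main weakness is that other ankyrin-G profiles can crowd the granule layer. Your calbindin channel handles that by tying each segment to a Purkinje soma.

Fixation becomes a particular concern in these mice when people count Nav1.6-positive segments, since a mutant deficit after paraformaldehyde can be absent with another protocol. Your endpoint never uses Nav1.6 detection, so that concern does not apply.

Stain both genotypes together and sample matching lobules. Acquire unsaturated stacks with fixed settings, then code the files. Include only segments that arise from a calbindin-positive soma and lie wholly within the stack. Trace each in three dimensions, because a flat projection shortens axons that run obliquely. Define the start and end by one rule chosen beforehand, such as a fixed proportion of peak ankyrin-G intensity. Average the lengths within each mouse and compare the five values per genotype.

Book the paraformaldehyde perfusions and carry on as planned.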